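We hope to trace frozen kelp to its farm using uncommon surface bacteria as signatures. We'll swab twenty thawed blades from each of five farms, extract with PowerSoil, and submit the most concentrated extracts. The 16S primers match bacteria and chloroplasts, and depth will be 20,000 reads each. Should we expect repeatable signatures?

You're seeking faint signals by scraping against something that produces a strong one in the same assay. Surface damage probably lets that background in, and the faintest signals disappear first. Kelp chloroplast reads could thus make your signature taxa patchy, so that distinct farms seem inseparable.

Your prospects should improve with washing, which can give fewer chloroplast reads than swabbing even after freezing, typically 5–10% for kelp. Give the pieces two hours on a shaker at 25 °C in phosphate-buffered saline with 1% detergent–enzyme biofilm remover. Spin out debris at 300 × g for 15 minutes, then bring down the suspended bacteria at 10,000 × g for 10 minutes.

Bead-beating soil kits tend to give more chloroplast reads and poorer repeatability, so try QIAamp Fast DNA Stool. Concentration is a poor guide with kelp, where inhibitor removal matters more. Submit extracts that amplify undiluted, however little DNA they contain, together with reagent blanks.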